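A panel of commercial pectins is supposed to reveal how much methylation a pectin-cleaving enzyme prefers. Yet the products also vary in chain length, and shorter ones are often cut faster, although causation is unproven. A fragmented product can thus suggest a false preference. Any readout that follows two traits can credit the wrong one.

Consider this request to our facility.

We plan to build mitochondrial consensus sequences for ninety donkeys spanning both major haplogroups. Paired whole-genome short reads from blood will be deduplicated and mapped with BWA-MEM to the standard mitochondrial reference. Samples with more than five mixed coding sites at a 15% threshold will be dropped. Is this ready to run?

One pass mark is being applied to groups that differ in more than quality, so any other trait that lifts the score will cause selective failures. As cleavage rate can reflect chain length, mixed-site counts reflect distance from the reference. You would disproportionately discard sound samples from the other haplogroup.

Please revise the plan. A reference from the wrong deep lineage inflates apparent heteroplasmy despite high coverage, stringent mapping quality and your threshold. Use the first mapping only to assign haplogroups, then map all samples to a complete reference near each haplogroup's root. Keep each animal's matching alignment for counting. Replace the fixed limit with your own upper quartile plus 1.5 times the interquartile range, calculated separately for the haplogroups if their distributions differ.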